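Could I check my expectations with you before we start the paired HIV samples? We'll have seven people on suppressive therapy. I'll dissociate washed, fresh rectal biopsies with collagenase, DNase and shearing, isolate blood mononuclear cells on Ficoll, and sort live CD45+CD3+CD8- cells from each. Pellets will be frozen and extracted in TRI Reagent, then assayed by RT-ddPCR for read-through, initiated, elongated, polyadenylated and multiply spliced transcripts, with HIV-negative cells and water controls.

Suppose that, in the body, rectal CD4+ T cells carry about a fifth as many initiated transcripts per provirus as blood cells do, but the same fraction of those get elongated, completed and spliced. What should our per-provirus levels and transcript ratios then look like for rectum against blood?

You should see roughly fivefold fewer initiated, elongated, polyadenylated and multiply spliced transcripts per provirus in rectum, with the ratios between them about the same as in blood. On a log plot, that gives two parallel profiles.

The lower starting level simply carries through. If blood had, say, 100 initiated, 10 elongated and 2 completed transcripts for a given number of proviruses, rectum would have 20, 2 and 0.4. Elongated over initiated is 0.1 in both, and completed over elongated is 0.2. Read-through comes from upstream host promoters, so it needn't follow. If it stays level, read-through over initiated will be higher in rectum.

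I do pause over the fact that only the biopsies get collagenase. Could that destroy RNA or switch on elongation? The enzymes act outside the cell, and you're sorting live cells whose membranes keep them away from the RNA. Cells damaged enough to let them in should mostly be gated out. A warm digest can induce stress genes, but it is typically only an hour or two, and far weaker than the deliberate activation used to wake latent HIV. To erase your difference, it would have to raise transcript levels about fivefold in that time. A small shift in a ratio is conceivable, but I wouldn't expect it to change the pattern, and I'd keep the protocol.

For the denominator, measure HIV DNA from the same sorted pellets, then compare rectum with blood within each person. The initiated and elongated assays should show the fivefold gap most clearly. Multiply spliced RNA may fall to a few droplets or none in the rectal samples, so expect that ratio to scatter most across your seven pairs.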